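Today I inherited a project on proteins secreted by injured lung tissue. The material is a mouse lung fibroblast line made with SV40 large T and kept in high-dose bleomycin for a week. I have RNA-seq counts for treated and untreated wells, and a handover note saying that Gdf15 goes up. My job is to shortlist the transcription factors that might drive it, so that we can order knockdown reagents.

A hasty shortlist would leave out p53 and call the rise p53-independent because of large T. Yet inhibited p53 is still present, and such fibroblasts can induce its targets and stop dividing under persistent telomere damage. I expect induction here too, although bleomycin is an extrapolation that I must check. I will rank the genes, test Hallmark p53 enrichment, and see whether Cdkn1a and Mdm2 climb alongside Gdf15. If they do, p53 goes on the order, and its knockdown will test whether Gdf15 depends on it.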